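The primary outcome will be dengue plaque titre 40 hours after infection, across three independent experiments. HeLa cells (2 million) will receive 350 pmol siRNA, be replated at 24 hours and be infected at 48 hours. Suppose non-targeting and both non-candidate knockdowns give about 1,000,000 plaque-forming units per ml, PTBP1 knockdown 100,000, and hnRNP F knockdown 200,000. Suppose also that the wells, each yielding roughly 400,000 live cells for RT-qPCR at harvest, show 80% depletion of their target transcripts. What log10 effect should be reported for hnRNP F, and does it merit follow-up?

Report a 0.7 log10 reduction in titre for hnRNP F, and take it forward for follow-up. The calculation is log10(200,000/1,000,000) = −0.70, which is a fivefold or 80% fall in infectious virus. PTBP1 knockdown gives a 1.0 log10 reduction, so the hnRNP F effect is somewhat smaller but of similar order.

Depleting an RNA-binding protein could lower virus yield simply by killing cells or slowing their growth. To explain a fivefold fall, however, the hnRNP F wells would need to hold about a fifth as many live cells as the controls, and all wells yield roughly 400,000. Output per live cell has therefore fallen fivefold too. The two non-candidate knockdowns reach the same 80% depletion without changing the titre, so transfection and active silencing do not themselves account for the drop. The effect should be reported as measured, without scaling it up for the remaining 20% of transcript.

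Calculate the log10 difference from the non-targeting control within each experiment, then give the mean, its confidence interval and all three individual values. A fivefold change is well beyond the roughly twofold scatter typical of plaque assays. Seen consistently across the three experiments, it identifies hnRNP F as a candidate host factor for efficient dengue production. Follow-up will begin with the usual confirmation by an independent siRNA or rescue, then ask whether translation, RNA replication or particle release is affected.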